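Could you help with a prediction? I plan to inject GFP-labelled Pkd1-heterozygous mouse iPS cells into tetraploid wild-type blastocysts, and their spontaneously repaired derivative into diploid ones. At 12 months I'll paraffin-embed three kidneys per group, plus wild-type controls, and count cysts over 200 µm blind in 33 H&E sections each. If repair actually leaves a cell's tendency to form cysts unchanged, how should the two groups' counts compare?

Let's start with who builds each kidney. Tetraploid host cells contribute almost entirely to extraembryonic tissue, so we get kidneys that are nearly 100% iPS-derived. Diploid hosts compete within the embryo, so our repaired cells might supply roughly 20 to 70% of the tubules, with the rest being wild type.

Now we hold cyst tendency per cell constant. Cysts start focally, so counts should roughly follow the number of susceptible cells. If a fully iPS-derived kidney gives, for illustration, ten cysts above background, a 30% chimera gives about three. That is an apparent 70% rescue from dilution alone.

We may also run short of cysts. Heterozygotes generally need a second hit and have few at 12 months. Our 33 sections, at roughly 5 µm each, total only 165 µm, so consecutive sections would mostly recount the same cysts. Sparse counts could hide the gap, but would not remove the bias.

We should therefore expect fewer cysts in the repaired group, roughly in proportion to its chimerism after subtracting wild-type background, even if repair does nothing. To test repair, we should put both lines into the same host type and count distinct cysts in spaced sections. With diploid hosts, we should use anti-GFP staining to score donor-derived cysts per amount of donor tubule.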